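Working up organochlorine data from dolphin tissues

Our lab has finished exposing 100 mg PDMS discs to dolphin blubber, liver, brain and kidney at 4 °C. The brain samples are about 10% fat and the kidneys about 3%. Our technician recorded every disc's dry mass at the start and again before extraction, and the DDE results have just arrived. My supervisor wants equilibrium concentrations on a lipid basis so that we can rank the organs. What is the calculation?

Multiplying the extract result by a partition coefficient will give values that are too high. The discs take up some lipid, and its DDE gets counted as though it were in the polymer.

Work disc by disc. Divide the mass gained by the starting mass, m, to get f. With A as the blank-corrected DDE amount, the polymer concentration is C = A/[m(1 + Kf)], and the lipid-based value is K × C. Use DDE's own lipid/PDMS coefficient for K if you can, and otherwise about 23.

Don't substitute one average f, since organs can differ by a factor of two or more. Don't estimate it from fat content either. Your brain discs will probably gain only half as much as your kidney discs, despite sitting in fattier tissue. Left uncorrected, brain would read roughly 7% high, kidney 15%, and liver or blubber perhaps 30%, so close rankings could change.

Those sizes are poorly established, and an individual dolphin may reverse the pattern. Brain discs may gain just 0.3 mg, so check your weighing against blanks and replicates.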